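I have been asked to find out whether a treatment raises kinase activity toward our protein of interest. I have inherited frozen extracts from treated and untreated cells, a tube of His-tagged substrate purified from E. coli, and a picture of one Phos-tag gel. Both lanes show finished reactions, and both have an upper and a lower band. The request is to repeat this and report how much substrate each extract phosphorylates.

My first thought was to quantify the upper bands, but I have never seen this substrate on its own. E. coli can phosphorylate a recombinant protein, even one without a kinase domain, and the gel cannot tell me when a phosphate was attached. How often this happens is poorly established, so I need to test this batch.

I will run it with and without alkaline phosphatase on Phos-tag and ordinary gels. A phosphatase-sensitive slow band seen only with Phos-tag means it arrived phosphorylated. If there is none, I can skip the cleanup.

Otherwise, provided the kinase needs no priming phosphate, I will treat the batch with untagged phosphatase until that band stops declining. Leftover phosphatase would oppose the kinase, so I must repurify on Ni-NTA. Then I will dialyze into kinase buffer without phosphate or EDTA and recheck.

Either way, I need a no-extract control and complete reactions stopped at time zero, all from one batch. For each lane I will calculate f = slow/(slow + fast). The number I report is f(end) − f(zero).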